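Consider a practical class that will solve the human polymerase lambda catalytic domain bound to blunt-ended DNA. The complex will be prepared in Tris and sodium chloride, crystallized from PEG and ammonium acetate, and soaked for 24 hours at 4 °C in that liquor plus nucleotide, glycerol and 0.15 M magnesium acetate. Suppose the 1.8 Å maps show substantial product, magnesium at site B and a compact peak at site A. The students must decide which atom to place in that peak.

A hasty answer would call site A magnesium simply because site B is magnesium and product has formed, and so could mislabel a sodium ion. The site needs its own evidence.

**1. Which occupants should the students consider?**

They should begin by listing everything the crystal touches. When polymerase crystals grow in concentrated calcium, that ion can remain the majority occupant of site A through a day-long cold magnesium soak. The evidence is confined to occupancy refinement in one lambda crystal form, but it justifies testing a calcium/magnesium mixture for any calcium-grown crystal. Here the enzyme and soak are similar, yet calcium enters at no stage. The usual choices of magnesium, sodium or an empty site therefore apply.

**2. How do they choose among these?**

First, they calculate a map with the site A atom omitted. A peak that persists at the metal position argues against an empty site. Second, they place magnesium and refine with loose metal-oxygen restraints, because tight ones would impose the expected answer. Third, they measure the bonds. Magnesium favors six oxygens in a regular octahedron at about 2.1 Å, whereas sodium lies near 2.4 Å and is often less regular. Peak height cannot separate the two, since both ions have ten electrons. Fourth, they inspect the difference map and check that the ion's B-factor is close to those of its ligands. If the bonds are long, they repeat the refinement with sodium.

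**3. If the bonds settle near 2.1 Å, the B-factors agree and no excess density remains, is more work needed?**

No further work is needed on this site. Geometry and scattering both support magnesium. A calcium mixture or a long-wavelength search would test for an element that this crystal never encountered. The students should place magnesium at site A and proceed to normal validation.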